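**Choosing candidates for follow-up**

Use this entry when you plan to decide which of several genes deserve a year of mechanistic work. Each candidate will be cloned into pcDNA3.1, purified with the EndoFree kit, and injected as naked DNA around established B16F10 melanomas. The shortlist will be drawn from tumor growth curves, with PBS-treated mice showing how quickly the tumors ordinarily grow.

1. Prepare empty vector exactly as you prepare the candidates. Kit-only pcDNA3.1 itself restrains these tumors, so a PBS comparison can promote inactive genes.
2. Keep this control even when endotoxin is below 0.1 EU/ml, because vector meeting that limit is still active.
3. If it slows growth, put every plasmid through three Triton X-114 extractions before faulting the backbone's CpG content. Extracted vector has minimal activity, and uniform handling keeps the ranking fair.
4. Shortlist only genes that beat their matched empty vector, since that margin reflects the insert.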